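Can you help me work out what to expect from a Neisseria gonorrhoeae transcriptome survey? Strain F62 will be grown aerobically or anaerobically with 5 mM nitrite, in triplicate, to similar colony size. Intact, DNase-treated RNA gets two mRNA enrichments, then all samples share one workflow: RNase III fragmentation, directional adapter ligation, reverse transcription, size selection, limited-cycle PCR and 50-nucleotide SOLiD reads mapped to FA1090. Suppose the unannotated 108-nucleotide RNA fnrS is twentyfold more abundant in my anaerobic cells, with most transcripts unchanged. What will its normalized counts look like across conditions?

Your counts will reflect the number of fnrS fragments that acquire both adapters, survive size selection and map, relative to the rest of the library. The main question is therefore whether such a short RNA gets through. Cleanup columns can lose small RNAs, and RNase III cuts according to structure, so some fnrS could end up too short to retain while uncut molecules with a 5′ triphosphate ligate poorly. However, cleavage creates ligatable ends, and a 108-nucleotide transcript can yield inserts suitable for 50-nucleotide reads. These biases also apply to both conditions. Recovering only a tenth of the molecules in each would still preserve the twentyfold ratio, and erasing the signal would take nearly complete loss, which nothing in your workflow implies.

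Being unannotated matters only at the counting step. Reads map to the FA1090 sequence regardless of annotation, and F62 is closely related, but a table restricted to annotated genes would omit fnrS. Readthrough from a neighboring gene could also contribute reads, although it would give continuous coverage extending beyond the locus. Directional libraries separate out antisense transcription, and DNase treatment makes genomic background minor. If fnrS were not induced, you would see similar normalized coverage in both conditions, since the shared workflow has no evident way to create a twentyfold difference at this locus.

Expect normalized fnrS counts to be roughly twentyfold higher anaerobically, about 4.3 log2 units, appearing as a short, strand-specific and probably uneven peak in all three anaerobic libraries. Add its coordinates to your annotation, exclude residual rRNA, and use median-ratio or TMM normalization, which suits a mostly unchanged transcriptome. If aerobic counts are very low, the exact fold change will be imprecise, but the induction should be clear.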